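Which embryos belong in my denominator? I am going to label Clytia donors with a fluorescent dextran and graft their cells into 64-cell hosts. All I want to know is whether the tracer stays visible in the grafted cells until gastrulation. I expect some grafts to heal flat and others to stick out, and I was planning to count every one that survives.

Count them all, as you planned. Graft shape matters when people infer gene function from the polarity of host cells, because a protruding graft can act as an aboral pole and turn its neighbours without any candidate knockdown. Your readout is tracer visibility, and the direction in which host cells point cannot change it. Discarding the lumpy grafts would only waste useful embryos.

Confirm just after surgery that each host carries labelled cells, and keep the embryos in separate wells so that you can follow them. Image them again at gastrulation, using the settings you intend to use in later work. Include a few unlabelled embryos to establish background fluorescence, and decide beforehand how far above background counts as visible.

Divide the number of surviving grafts with visible tracer by the total number of surviving grafts. List dead embryos and grafts seen to detach separately, so that those losses are not confused with fading. Report that fraction with both flat and protruding grafts in the denominator.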